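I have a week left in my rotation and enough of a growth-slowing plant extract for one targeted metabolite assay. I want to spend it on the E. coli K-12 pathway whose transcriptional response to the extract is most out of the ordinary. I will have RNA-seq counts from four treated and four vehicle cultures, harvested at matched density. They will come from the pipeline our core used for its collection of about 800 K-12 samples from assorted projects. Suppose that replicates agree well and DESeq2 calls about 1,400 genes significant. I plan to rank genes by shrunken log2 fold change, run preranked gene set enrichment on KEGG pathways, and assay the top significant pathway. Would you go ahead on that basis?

The aim is to find the most unusual pathway response, whereas the proposed ranking finds large, coordinated changes relative to vehicle. The question is whether those would select the same pathway.

Noise is unlikely to separate them, because replicates agree and shrinkage restrains estimates from low counts. Culture density is matched. However, equal density does not mean equal growth rate, and the extract slows growth. With 1,400 significant genes, much of the response probably reflects that general shift.

It is established E. coli physiology that ribosomal, flagellar, amino acid biosynthesis and general stress genes move together, often strongly, under many unrelated conditions. Preranked enrichment compares a pathway with other genes in this experiment and has no information about how readily it usually moves. It also favors tightly coregulated sets. An eightfold change in a volatile pathway could therefore beat a twofold change in one that almost never responds, spending the only assay on a routine consequence of slow growth.

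The core's 800 samples supply the missing reference. Their assorted origins could be an objection, since differences between projects include strain, medium and batch. But the shared pipeline limits processing differences, and contrasts formed within projects cancel much of the rest. Their variety then becomes useful, showing what ordinary perturbations do. The analysis should take about a day and consumes no extract.

It is quite likely, though not certain, that this comparison will change the winner, so the plan should not go ahead on fold change alone. Instead, compute treatment versus control fold changes within the collection's projects, and score each KEGG pathway by its mean change in every contrast, including the extract's. Rank pathways by how far the extract's score lies from their usual scores, relative to their usual spread, with a floor on that spread so that barely expressed pathways cannot win by accident. The assay goes to the highest-ranked metabolic pathway that also differs clearly from vehicle.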